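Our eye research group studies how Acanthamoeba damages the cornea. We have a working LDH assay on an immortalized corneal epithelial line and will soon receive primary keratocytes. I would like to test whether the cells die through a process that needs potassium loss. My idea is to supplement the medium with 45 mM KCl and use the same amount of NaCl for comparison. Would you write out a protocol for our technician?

Run a full dilution series of four salts and compare the concentrations that give half-maximal protection (IC50). At the dose you propose, NaCl alone may prevent most amoebic killing, leaving KCl little room to look better even if it is several times more potent. The evidence for this is limited to one parasite and immortalized cells, so let your own curves show whether it applies.

1. Record the medium's basal potassium. Prepare KCl, NaCl and choline chloride at 0, 1.56, 3.13, 6.25, 12.5, 25 and 50 mM added.
2. Prepare potassium sulfate at half those molarities, which supplies equal potassium without extra chloride.
3. Give every dose matching wells without amoebae, and exclude doses that injure those cells.
4. Add salts immediately before the amoebae. Read LDH at about one hour, or as early as your assay reliably detects lysis.
5. Subtract each dose's spontaneous release and scale killing without added salt to 100%.
6. Fit killing = B + (100 − B)/(1 + (c/IC50)^h), with c as added cation, B as the lower plateau and h as the slope. Report plateaus and confidence intervals from independent repeats. If KCl barely protects, extend the range as far as the cells tolerate.
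7. Divide each control's IC50 by the KCl value. This is the deciding comparison. Ratios reliably above one support selectivity, provided the two potassium salts have similar potency.
8. For later single-dose work, choose where the curves separate most. With similar shapes, that is near the square root of the product of the IC50s for KCl and the strongest control.
9. Because the amoebae also encounter the salts, silence host channels, or apply blockers and wash before challenge. Confirm that potassium loss comes before lysis. Thallium flux can reveal whether control salts also suppress channel activation.

Repeat the titration in the keratocytes with both controls, since their ranking can change between cell types.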